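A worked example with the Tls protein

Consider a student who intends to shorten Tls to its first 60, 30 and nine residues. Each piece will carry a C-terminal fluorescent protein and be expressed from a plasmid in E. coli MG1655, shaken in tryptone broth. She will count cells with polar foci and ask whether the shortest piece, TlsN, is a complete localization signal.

With mCherry, she would be misled. TlsN-mCherry forms polar foci and passes glycine and point-mutant controls, yet TlsN on monomeric sfGFP forms almost none. Those controls establish only that the peptide is needed.

She should fuse each piece to monomeric sfGFP (arginine 206) and, in parallel, to the dimerizing R206A and N149Y variants, leaving linker, vector and induction unchanged. Full-length Tls on the monomeric tag provides the positive control. Either variant restores strong TlsN localization, so she should report the nine residues as sufficient when dimerized.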